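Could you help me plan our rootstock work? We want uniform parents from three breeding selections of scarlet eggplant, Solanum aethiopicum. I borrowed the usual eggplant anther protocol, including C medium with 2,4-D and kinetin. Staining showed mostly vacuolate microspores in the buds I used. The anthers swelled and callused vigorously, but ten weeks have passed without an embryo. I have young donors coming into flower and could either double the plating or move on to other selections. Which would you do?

What stands out is that properly staged anthers are growing vigorously, yet have only ever met one induction medium. In common eggplant, genotypes that merely callus on C can produce direct embryos within a month on a different formulation. Doubling the plating would probably double your callus, and changing selections could discard usable parents.

Compare two media first. The alternative contains **2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite**, with no auxin. Its support comes from a narrow range of eggplant material, so treat it as unproven in your species. Allocate three replicates of 15 anthers per selection to it, and the same to C.

Use microscopy to establish the anther length with the most vacuolate microspores in each new donor. Hold the buds at 4 °C for 24 hours, surface-sterilise them, and lay the anthers concave side down. Give them eight dark days at 35 °C, followed by 25 °C under diffuse light for 16 hours a day.

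Once induction is over, transfer them every 15 days to fresh R medium, made with 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar. Move embryos that reach the cotyledonary stage onto the half-strength MS recipe with the zeatin riboside omitted.

Start inspecting during week one, and section some globular structures to confirm that they are embryos. Keep separate tallies of callus and embryos, disregarding growth from the cut filament, which is somatic.

Run regenerants through flow cytometry. Since spontaneous doubling is common, also test markers that are heterozygous in the donor, expecting under about 5% heterozygosity in doubled haploids.

Finally, scale up on whichever medium yields embryos. The anthers required equal your embryo target divided by normal, non-albino embryos per plated anther. Allow for losing more than half before acclimatisation is complete.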